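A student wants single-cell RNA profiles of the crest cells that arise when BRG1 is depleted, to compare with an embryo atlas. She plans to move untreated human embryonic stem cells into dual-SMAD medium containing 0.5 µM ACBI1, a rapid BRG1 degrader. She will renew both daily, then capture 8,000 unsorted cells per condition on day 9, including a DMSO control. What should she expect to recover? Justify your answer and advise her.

The design gives the cells no interval between the onset of protein removal and the instruction to change fate. When those coincide, the first steps of the response can occur under the old conditions, because clearance takes time and downstream changes may take longer. Prolonged treatment need not reverse those steps.

Here the instruction is dual-SMAD inhibition, and the old conditions are probably either surviving BRG1 or chromatin that has yet to register its loss. The two explanations remain unresolved. She should expect mainly neural progenitors, with NGFR, PAX3 and MSX1 near control levels and few crest cells, if any. The sequencing would be spent on a sample lacking the population she wants, and she might wrongly suspect losses during capture.

Obtaining crest this way requires depletion ahead of induction, notwithstanding ACBI1's speed. She should apply 0.5 µM for 24 hours in pluripotency medium, establish that BRG1 is absent and OCT4 and NANOG are preserved, and then induce with continued dosing. Crest should appear as a minority by day 6.

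Before sequencing, she should map the window in her line by flow cytometry, counting NGFR-positive, SOX2/PAX6 double-negative cells. One set of wells should vary the start from day −1 to day 3 with a fixed end. Another should fix the start at day −1 and vary washout from day 0 to day 3.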